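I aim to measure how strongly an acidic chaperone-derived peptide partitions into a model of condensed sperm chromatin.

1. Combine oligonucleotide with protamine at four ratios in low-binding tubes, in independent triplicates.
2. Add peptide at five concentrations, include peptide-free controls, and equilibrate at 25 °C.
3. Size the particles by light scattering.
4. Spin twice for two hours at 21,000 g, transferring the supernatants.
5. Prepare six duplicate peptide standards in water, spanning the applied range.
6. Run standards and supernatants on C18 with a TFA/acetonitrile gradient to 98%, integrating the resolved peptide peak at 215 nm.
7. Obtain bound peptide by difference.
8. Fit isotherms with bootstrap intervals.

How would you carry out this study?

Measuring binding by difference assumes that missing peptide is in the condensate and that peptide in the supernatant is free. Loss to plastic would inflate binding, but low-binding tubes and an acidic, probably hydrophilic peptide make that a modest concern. Two long spins should clear the particles. But do your standards resemble what remains? They lack protamine, while your four ratios will leave differing amounts dissolved. A resolved peak rules out overlap without proving equal recovery.

That identifies an untested assumption, but it took an experiment to show that it can fail, and the evidence is thin. With little protamine present, some acidic peptide can linger in the HPLC system and emerge in the following run. Reaching 98% acetonitrile may not clear it, whereas added protamine does, for reasons still unproven. Your calibration could be too shallow, making binding look weaker, especially at protamine-rich ratios.

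I would spike all standards and supernatants, after the spins, with about 75 µg/mL protamine. Validate this first on your highest standard: it should stay clear, give a constant area up to the most protamine you expect, and leave negligible peptide in a following protamine-only blank.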